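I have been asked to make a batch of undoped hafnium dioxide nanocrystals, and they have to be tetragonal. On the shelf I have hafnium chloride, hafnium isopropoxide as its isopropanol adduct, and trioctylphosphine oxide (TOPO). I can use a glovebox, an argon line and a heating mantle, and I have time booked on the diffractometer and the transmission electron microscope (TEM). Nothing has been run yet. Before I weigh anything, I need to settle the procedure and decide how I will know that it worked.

My instinct is to load everything together and warm it to 340 °C, but that gives monoclinic rods. Crystals probably nucleate on the way up, between 200 and 340 °C, where growth along one axis is favored. So the TOPO must be fully hot before it meets the precursors. That should give small, rounded crystals whose surface energy stabilizes the tetragonal phase. The explanation is inferred, and nobody can tell me how fast a ramp would have to be to do the same job.

1. In the glovebox, I will mix 2 mmol of HfCl4 (0.64 g) with 2 mmol of the isopropoxide adduct (0.95 g), then seal the dry powder in a glass transfer vessel that fits my flask.
2. I will heat 10 g of degassed TOPO alone to 340 °C under argon in a 100 mL three-neck flask. If I want slightly smaller particles, 390 °C also gives the tetragonal phase. I must not substitute triphenylphosphine oxide, which gives monoclinic prisms.
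3. Stirring vigorously, I will tip in all the powder at once against an argon counterflow. Flammable, corrosive vapors can come off quickly, so I need a shield and a vent into the hood.
4. I will hold the temperature for two hours. That time is borrowed from the ramped synthesis, so I will refine it with aliquots.
5. I will cool to about 80 °C and wash with acetone.
6. I will check the phase by X-ray diffraction and size a few hundred particles by TEM, keeping the dose low because the beam can turn them monoclinic.

I expect dots about 4 nm long with an aspect ratio near 1.3. A ratio of 2 or more would send me back to check the temperature during addition. My report should say that tetragonal and cubic hafnia are hard to distinguish at this size, and that the phase needs rechecking after ligand removal or annealing.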